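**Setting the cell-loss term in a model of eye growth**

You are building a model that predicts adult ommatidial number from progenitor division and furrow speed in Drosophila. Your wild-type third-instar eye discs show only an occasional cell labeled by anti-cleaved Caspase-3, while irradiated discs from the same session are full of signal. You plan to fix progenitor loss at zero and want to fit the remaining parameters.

Such images can arise either because few cells die or because the antibody misses them. Anti-cleaved Caspase-3 can label induced death well while underdetecting normal death, so the irradiated discs cannot distinguish these explanations. A mistaken zero would push real losses into your fitted growth parameters.

Before fitting, stain wild-type siblings with anti-cleaved Dcp-1 (Asp216, 1:200) and phalloidin. Inspect confocal stacks just ahead of the furrow, where Dcp-1 may reveal dying progenitors. On maximum projections, with fixed settings and threshold, divide positive pixels by total pixels in the eye field anterior to the furrow. Confirm that any signal nearly vanishes when *reaper*, *hid* and *grim* are knocked down together.

Your own controls matter, because support for this band is thin and some labs see almost no Dcp-1 signal, for unknown reasons.

If you find specific labeling, retain a loss term. The index measures area, so do not enter it as deaths per hour. If both stains are blank, death remains possible, and you should test how small nonzero losses change your predictions.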